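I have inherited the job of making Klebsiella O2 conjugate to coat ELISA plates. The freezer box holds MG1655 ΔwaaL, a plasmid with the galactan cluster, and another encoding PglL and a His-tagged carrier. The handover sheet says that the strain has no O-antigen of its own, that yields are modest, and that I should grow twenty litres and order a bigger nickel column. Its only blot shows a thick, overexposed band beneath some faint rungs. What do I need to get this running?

What catches my eye is that waaL is the only deletion. MG1655 lacks O-antigen because wbbL is broken, so the rest of that cluster is still there, and it can hold back glycosylation with a foreign sugar. Competition for precursors or interference with lipid-linked intermediates might explain this, but the mechanism is unsettled.

First, I will confirm which genes remain and get a proper baseline. Some waaL-only systems convert most of their carrier, and nobody else's figure can tell me whether mine does. I need an unsaturated anti-His blot. After subtracting background, I will take the whole ladder as G and the unmodified band as U, then calculate G/(G+U). The rungs must react with O2 serum and vanish without PglL.

Second, I will immunostain a ligase-positive strain carrying the cluster. That tells me whether galactan is made, though it cannot promise good transfer.

Third, if conversion is low, I will remove the five genes from wbbH through wbbL with Lambda Red and excise the marker, leaving wecA and the necessary precursor genes alone. This is where I could gain most. With PglL and O2, it can mean going from about a tenth of the carrier modified to most of it, with roughly ten times the sugar. I cannot count on that for my carrier, and the deletion could hurt if my pathway borrows one of those enzymes. I will take the whole block because the responsible gene is unknown.

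Fourth, I will give parent and mutant the same plasmids, add 1 mM IPTG at an OD600 of 0.6-0.8, and blot both after 10-12 hours at 30 °C.

Finally, I will measure purified conjugate sugar per litre, since making less carrier can flatter the fraction. If conversion stays poor, I will look at glycan supply and expression balance. The column order waits for a pilot yield from the final host.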